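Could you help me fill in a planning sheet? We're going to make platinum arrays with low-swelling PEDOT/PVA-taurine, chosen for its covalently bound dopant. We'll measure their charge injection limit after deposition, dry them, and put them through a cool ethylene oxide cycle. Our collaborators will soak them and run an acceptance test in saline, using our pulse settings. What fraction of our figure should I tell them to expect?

You and your collaborators will be measuring on opposite sides of a processing step. A number carries across such a step only if the property behind it survives, and gentle conditions don't guarantee that. Ruling out heat damage and leaching still leaves other ways for a material to change.

For your coating, expect their figure to be lower. Drying plus ethylene oxide appears to reduce the limit in both low- and high-swelling versions. The gas may react with amine groups in the linkers, but that is unproven, and the evidence is too slight for me to give you a fraction. The arrays should still comfortably outperform bare platinum. If you send the fresh value, though, your collaborators may reject normal arrays or plan on more charge than is safe.

Find the fraction yourself before shipping. Take your first reading after 24 hours in buffered saline. Once those same arrays have been dried, sterilised and aerated, rehydrate them fully and repeat the pulse test, with the same phase width and the same polarisation endpoint of −0.6 V against Ag/AgCl. Don't substitute charge storage capacity, which can look unchanged at first. Average the sites on each array and divide after by before. Then put the sterilised values, with tolerances drawn from their spread, on the sheet as the pre-implant baseline.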